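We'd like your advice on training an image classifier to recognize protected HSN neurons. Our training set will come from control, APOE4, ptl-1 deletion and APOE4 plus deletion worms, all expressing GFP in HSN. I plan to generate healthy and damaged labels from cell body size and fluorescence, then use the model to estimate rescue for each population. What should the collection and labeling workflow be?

Those labels would teach the model to call ptl-1 deletion damage, because the deletion alone makes somas look enlarged and faint without increasing internal hatching (bagging). Base the labels on the proximal axon, whose bends increase during adulthood and follow both bagging and its partial rescue.

1. Sterilize every imaging group with FUdR from mid-to-late L4, and collect strictly lateral views on adult day 3.

2. Annotate blind. Label a right angle or a lone ventral segment normal. Label an added turn of about 90°, an atypical stretch at about 45° or an anterior hook abnormal.

3. Give blebbing, beading and loss their own labels, since they also track bagging. Confirm loss without relying on GFP, which both APOE4 and the deletion dim.

4. Compare hand-scored fractions by chi-squared test, using about 80–100 worms per genotype, and measure bagging in fertile siblings.

Call the output "abnormal path", because it doesn't demonstrate death and isn't established as a predictor for individuals. Deploy the model only if held-out images rank all four genotypes as bagging does.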